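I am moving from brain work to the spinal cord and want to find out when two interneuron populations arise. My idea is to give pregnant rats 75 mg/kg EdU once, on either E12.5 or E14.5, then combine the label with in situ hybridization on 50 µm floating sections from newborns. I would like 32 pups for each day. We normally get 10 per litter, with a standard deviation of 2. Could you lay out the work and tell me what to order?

The most valuable change is to use much less EdU. It is harder on dividing cells than BrdU, and one injection above about 25 mg/kg can mean fewer rats at birth. At 75 mg/kg, you could not count on ten pups per mother.

1. Give 25 mg/kg on both days, taking the sperm-positive day as E0.5. Litters are little affected at 10 to 25 mg/kg, and neurons are readily detected even at the bottom of that range. The later injection day offers no dependable protection.

2. Calculate expected pups per dam as m = 10 × r, where r is the proportion retained. Assume r is about one for now. Any higher dose needs a pilot to measure r, with wholly lost litters recorded as zero.

3. Increase the number of dams n until n × m − 1.645 × 2 × √n reaches 32. Four gives about 33 with roughly 95% assurance, so plan on eight pregnant dams, with four independent litters per day.

4. Have them arrive in batches, and compare the first live births with your usual counts.

5. Finish the in situ hybridization before detecting EdU. Freshly combine, in order, PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide. Incubate the permeabilized sections for 30 minutes. If they look faint, optimize this step before touching the dose.

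6. Stain some cortex alongside the cord as a timing control. Earlier injections should mark deeper layers than later ones.

7. If the first mothers deliver few pups but the label is strong, shift toward 10 mg/kg before purchasing replacements.

The evidence is limited to single injections in rats assessed at birth, and the exact threshold is unsettled, so let your first batch confirm both yield and spinal signal. Even a full litter does not guarantee that the labeled interneurons are healthy.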